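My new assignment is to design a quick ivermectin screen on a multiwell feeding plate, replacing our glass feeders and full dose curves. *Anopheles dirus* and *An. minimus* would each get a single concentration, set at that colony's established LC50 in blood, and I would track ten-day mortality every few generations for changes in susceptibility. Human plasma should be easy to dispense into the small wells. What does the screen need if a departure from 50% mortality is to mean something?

Mortality at a given ivermectin concentration depends on the meal that carries it. Around the LC50, replacing whole blood with human plasma lowers deaths in *An. dirus* and raises them in *An. minimus*. I could therefore mistake one colony for increasingly tolerant and the other for increasingly sensitive. Undosed wells would not alert me, since mosquitoes feed and survive about equally on both meals. An adjustment taken from one species would push the other further off. I will fill the wells with fresh, never-frozen whole blood, adding one part working solution to 99 parts blood.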